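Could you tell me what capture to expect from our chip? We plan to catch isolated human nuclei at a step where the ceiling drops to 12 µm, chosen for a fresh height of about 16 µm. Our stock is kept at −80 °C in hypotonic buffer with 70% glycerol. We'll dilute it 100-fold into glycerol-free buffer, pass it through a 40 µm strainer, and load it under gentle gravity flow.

Most people would worry about clumps blocking the inlet, but your strainer should remove those.

Notice, though, that the design dimension describes the material before storage, while the device receives it afterwards. That works only if any change along the way reverses, and washing out a preservative doesn't guarantee it.

Your step needs nuclei taller than 12 µm. Thawed ones may stand only about 11 µm high, so I'd expect many to slip underneath, which you might blame on faulty fabrication. Suspended nuclei may be rounder than adhered ones, so I can't give a percentage.

After this kind of glycerol storage, nuclei can stay roughly a third shorter and a quarter narrower even in their original buffer, for unknown reasons. As provisional estimates, multiply fresh height by 0.67 and width by 0.74. Before ordering the mould, split a preparation and measure both dimensions on at least 20 fresh and 20 thawed nuclei, in your running buffer, on the chip's surface, at your loading delay. Then set the ceiling below the small end of the thawed heights.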